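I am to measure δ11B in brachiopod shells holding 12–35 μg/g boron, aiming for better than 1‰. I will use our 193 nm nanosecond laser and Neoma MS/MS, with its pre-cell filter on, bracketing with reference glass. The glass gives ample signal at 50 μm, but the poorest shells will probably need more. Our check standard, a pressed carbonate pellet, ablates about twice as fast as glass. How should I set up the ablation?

Scattered calcium and argon would be most people's first concern, but the filter removes that background.

What occupies me more is that I have three materials, each inviting its own settings. Bracketing assumes that the measurement distorts standard and unknown equally. If I optimise each separately, any distortion that depends on the settings stops cancelling and gets reported as composition.

The obvious move would be to leave the glass narrow and open up on the weak shells. Plasma-loading models and older instruments say that this lowers δ11B, but on this instrument it raises it. Coarser aerosol might be why, though that is untested. My boron-poor shells would risk reading heavy, and I could mistake that for a natural link between concentration and isotope ratio. Narrowing the beam on the pellet to equalise ablated mass is tempting too, but here equal diameters work best even at twice the ablation rate.

So diameter is what I will match. I will choose it on the poorest shell, looking for about 40 mV of 11B on 10^11 Ω amplifiers within 50–80 μm, at 4.5 J/cm² and 12 Hz. Glass, pellet and shells will all get that diameter, to within 10 μm, with identical fluence, repetition rate and mode. The pellet should return its accepted value within combined uncertainty. If I later widen the beam for a shell, I will widen it for the glass and recheck accuracy.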